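In cultured human cells, expect fewer proximity ligation assay (PLA) spots when you load MitoTracker before fixation, so counting and locating spots in the same cells risks an undercount. This is bench experience, and the size of the drop is unknown. Your best bet is to count on dye-free coverslips and stain separate ones to show location.

The dye may interfere with signal amplification. However, stained cells viewed in one plane and unstained cells counted in whole-cell projections are not a like-for-like comparison, and imaging depth could explain some or all of the drop. Separate coverslips are a workable precaution either way, though not shown to give better counts.

Seed both sets in parallel for each condition. Include dye-free negative controls that omit a primary antibody and, ideally, use cells lacking one target. Load only the localization set with the fixable red MitoTracker named below, at 500 nM for 30 minutes while the cells are alive, which leaves enough spots to locate. Fix both sets in 4% paraformaldehyde and permeabilize with 0.1% Triton X-100. Take them together through blocking, overnight primary antibodies, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.

For counting, make maximum projections of whole-cell z-stacks and apply one threshold chosen from the negative controls. Divide total spots by nuclei to get spots per cell. For location, overlay spots on mitochondria in single planes, because projections create false overlap.

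Measure mitochondrial content too, since more mitochondria can mean more spots. Use MitoTracker volume or immunostained mitochondrial area, preferring immunostaining if membrane potential differs between conditions, because dye uptake depends on it. If content differs, also report mean spots per cell divided by mean content per cell.

If you need count and location from the same cell, first run dye-loaded and vehicle-treated coverslips together in every condition, ideally three times, and count whole-cell projections with identical settings. Calculate the fractional loss as one minus the ratio of stained to unstained spots per cell, and combine the readouts only if it is small beside your effect and similar across conditions. If the dye fails, an antibody counterstain such as TOMM20 is the first thing to try, checked the same way.

This experience comes from MitoTracker Red CM-H2XRos at the dose above, with green Duolink detection of IF1 and β-F1-ATPase in HCT116 cells. Do not assume that other dyes, doses, detection reagents, targets or cells are unaffected. When you need only location, one stained set is enough.

By default, count spots in whole-cell projections without MitoTracker, and show their location in single planes on parallel stained coverslips.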